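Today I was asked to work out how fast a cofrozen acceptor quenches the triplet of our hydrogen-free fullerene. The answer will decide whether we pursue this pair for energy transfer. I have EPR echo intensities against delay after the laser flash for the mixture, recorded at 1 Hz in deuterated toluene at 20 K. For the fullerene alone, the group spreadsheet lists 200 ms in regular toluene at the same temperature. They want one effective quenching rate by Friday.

The subtraction is easy: k_q = 1/τ_mixture − 1/τ_alone. It only isolates quenching if everything else matches, though, and my reference comes from a different glass. Frozen solvent contributes to triplet decay even when the chromophore has no hydrogens. Deuteration might remove around 1 s⁻¹ from my reference rate of 5 s⁻¹. Using the spreadsheet would then understate k_q by that whole amount, which could hide weak quenching or make it come out negative.

Here is what I need to do.

1. I will prepare the fullerene alone in deuterated toluene, matching the mixture's concentration, degassing and freezing. This reference matters more than any refinement of the fit.

2. I will budget for 1.3 to 1.4 times the listed lifetime, meaning 260 to 280 ms. Support for that multiplier is slim, so it can guide my settings but cannot enter the reported answer.

3. I will limit the laser rate using f ≤ 1/[τ ln(1/r)]. Allowing a surviving fraction r of 0.01 at 280 ms gives a little under 0.8 Hz, so I will begin at 0.4 Hz.

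4. I will record delays out to 2 s, covering more than five expected lifetimes. The early loss of polarization gets its own fit. The later absorptive decay gives the lifetime, as long as spin–lattice relaxation is much quicker.

5. I will update the rate from that result, then halve it to see whether the amplitude per shot or the lifetime moves. The mixture needs the same check, and a longer trace if its tail was cut short.

6. I will subtract the two rates from deuterated glass, propagate both uncertainties, and state the matrix and temperature.

If anyone wants to know whether the isotope itself shifted the reference, I will need an identically prepared protonated tube to obtain Δk = 1/τ_H − 1/τ_D. The old sample may have differed in oxygen or glass quality too.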